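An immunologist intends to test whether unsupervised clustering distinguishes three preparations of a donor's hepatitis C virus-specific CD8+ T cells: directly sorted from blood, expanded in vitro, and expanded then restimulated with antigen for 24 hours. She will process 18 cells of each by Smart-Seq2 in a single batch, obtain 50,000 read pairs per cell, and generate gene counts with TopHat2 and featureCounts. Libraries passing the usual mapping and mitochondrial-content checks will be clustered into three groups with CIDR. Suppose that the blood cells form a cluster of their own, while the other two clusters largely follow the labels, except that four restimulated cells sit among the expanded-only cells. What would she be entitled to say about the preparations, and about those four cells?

CIDR was asked for three groups, so obtaining three proves nothing by itself. The evidence is their agreement with labels the algorithm never saw. That agreement is strong, and single-batch processing makes a batch explanation unlikely. Although 50,000 read pairs will miss many weak transcripts, it is generally enough for changes as large as those of culture and activation.

She can say that, for this donor, blood cells are transcriptionally distinct from cultured cells, and that restimulation shifts most expanded cells into a further distinguishable state. Generalising would require more donors.

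Of the four cells, roughly a fifth of those restimulated, she can say only that their measured profiles resemble expanded-only cells. Uneven responses are ordinary, so they may have met little antigen, responded weakly or already subsided. They could also be borderline assignments or less complex libraries. Clustering alone does not make them anergic, exhausted or a new subset. Comparing their genes detected and activation transcripts, such as IFNG, TNFRSF9 and IL2RA, with both groups would help distinguish these explanations.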